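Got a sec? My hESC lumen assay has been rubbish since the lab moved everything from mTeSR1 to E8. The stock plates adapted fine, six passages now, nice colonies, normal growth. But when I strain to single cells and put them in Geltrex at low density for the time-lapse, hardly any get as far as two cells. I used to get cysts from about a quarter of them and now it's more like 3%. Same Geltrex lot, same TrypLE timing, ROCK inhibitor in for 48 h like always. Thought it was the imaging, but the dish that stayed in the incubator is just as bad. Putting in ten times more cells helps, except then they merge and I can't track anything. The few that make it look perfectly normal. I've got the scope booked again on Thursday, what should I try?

Go back to mTeSR1 for Thursday's assay. The likeliest culprit is E8's lack of albumin. Colonies manage without it, but sparse single cells in gel often die even with ROCK inhibitor. That also fits the rescue by crowding.

- Move a stock plate into mTeSR1 today, in case preconditioning matters too.
- Pretreat with ROCK inhibitor for an hour, and include it in the washes and gel.
- If you must use E8, add 1% (w/v) cell culture grade BSA alongside 10 µM Y-27632, in the cell suspension and overlay, for at least the first 24 hours. Or replace both with 10% CloneR or CloneR2.
- Albumin may not help in every lab or line, so if there's time, compare E8, E8 plus BSA and mTeSR1 from one suspension, all with ROCK inhibitor, scoring divisions at 24 to 48 hours. Otherwise, image them side by side on Thursday.

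As a fallback, use medium conditioned overnight on healthy colonies, filtered and mixed 1:1 with fresh, which gives some benefit of crowding without the merging.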